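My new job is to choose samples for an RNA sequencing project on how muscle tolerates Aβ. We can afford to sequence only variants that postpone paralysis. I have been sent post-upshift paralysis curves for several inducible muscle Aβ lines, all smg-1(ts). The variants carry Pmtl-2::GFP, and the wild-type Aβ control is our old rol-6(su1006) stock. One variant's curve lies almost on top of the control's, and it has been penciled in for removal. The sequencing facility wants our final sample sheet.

Before I cross that variant off, I should ask what a tie with this control means. Rollers paralyze later than intestinal GFP strains expressing the same construct. A green line that keeps pace with a Roller may therefore be protected, and I could be discarding exactly what we want to sequence.

The sample sheet has to wait for a wild-type Aβ reference carrying Pmtl-2::GFP and the same smg-1 background. I will shift it together with the variants as third-stage larvae and score every two hours from 12 hours, since our Roller timetable could miss the onset. I want three plates and over 100 worms per genotype, in three or more runs. Selection will rest on each variant's half-paralysis time minus the green reference's in that run, with an immunoblot to exclude weak expression.

Could I just subtract a few hours from the old control? No, because the delay has been seen in only a few strains and has no transferable size. Running the old stock alongside will show me our own gap.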